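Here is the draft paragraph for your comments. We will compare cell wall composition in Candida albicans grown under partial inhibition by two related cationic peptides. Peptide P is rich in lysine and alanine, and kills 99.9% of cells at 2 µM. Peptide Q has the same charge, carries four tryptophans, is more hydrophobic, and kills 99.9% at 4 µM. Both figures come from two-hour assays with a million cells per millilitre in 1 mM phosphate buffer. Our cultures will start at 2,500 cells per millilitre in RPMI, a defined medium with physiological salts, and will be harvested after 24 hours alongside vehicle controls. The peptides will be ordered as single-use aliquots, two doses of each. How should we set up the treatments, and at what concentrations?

The natural choice would be a fixed fraction of each killing concentration, with Q at twice the dose of P. Let's see whether those numbers can travel to your cultures.

They come from a brief assay in almost salt-free buffer, where cationic peptides are strongly attracted to the cell surface and the cells are not growing. RPMI has roughly physiological sodium plus calcium and magnesium, which screen that attraction and compete for binding. P probably depends heavily on charge, so it could lose most of its activity. Q's tryptophans offer a hydrophobic route into membranes that generally tolerates salt better. I therefore expect the ranking could reverse, with P needing many times its buffer dose.

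Could the smaller inoculum compensate? You have 400 times fewer cells, so there is more peptide per cell, but that helps mainly when binding to cells depletes the solution. It cannot be counted on to restore weak binding. Serum binding is no concern in a defined medium. Over 24 hours, however, survivors can regrow, peptide can be degraded and Q may stick to plastic. These effects pull in different directions, so I don't trust any correction factor.

That matters because you could end up comparing an effectively untreated P culture with a stressed Q culture, and calling the difference peptide-specific wall remodelling. With two pre-aliquoted doses each, you would have little room to recover. I am confident the buffer figures cannot set the doses, though less sure how far each will shift.

So hold the aliquot order and get a small amount of each peptide first. Run twofold dilutions from about 0.25 to 128 µM in RPMI, using your actual inoculum, temperature, vessel type and 24-hour endpoint. Read growth as biomass, preferably dry weight around the promising doses, because Candida forms hyphae in warm RPMI and these make turbidity and colony counts misleading.

Then order each peptide at the concentrations giving about 25% and 50% less biomass than vehicle, and compare walls at matched inhibition, however different the molar doses prove to be.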